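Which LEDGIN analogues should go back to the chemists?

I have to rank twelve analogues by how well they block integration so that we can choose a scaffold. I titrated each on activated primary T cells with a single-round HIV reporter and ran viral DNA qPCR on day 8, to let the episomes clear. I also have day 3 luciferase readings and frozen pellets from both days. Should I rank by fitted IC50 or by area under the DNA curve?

Run nested Alu-LTR qPCR on the day 3 pellets, normalize to a single-copy gene, and rank by the IC50 of that curve relative to vehicle. Expressing cells appear to be outgrown while silent proviruses persist, so by day 8 your best silencers could look like your worst integration inhibitors, whichever summary you use. The evidence for this comes from few donors, so check it by assaying the late pellets the same way. Divide late by early copies per cell at each dose. If that ratio climbs with dose, the late ranking is biased.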